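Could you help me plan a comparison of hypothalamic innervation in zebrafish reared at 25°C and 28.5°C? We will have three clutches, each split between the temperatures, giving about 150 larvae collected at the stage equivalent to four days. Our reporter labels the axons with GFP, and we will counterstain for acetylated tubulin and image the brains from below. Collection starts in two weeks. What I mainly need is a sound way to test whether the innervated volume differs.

Your test depends on getting many undamaged brains with their undersides exposed, so settle that before fixing anything. The jaw and gills hide your target, and hand dissection after paraformaldehyde would take roughly twelve hours. Use trichloroacetic acid (TCA) and collagenase to release the brains together.

1. **Pilot the digestion.** Take spare larvae through the steps below, comparing 10, 15 and 20 minutes at room temperature. Count intact brains per larva and digest less if they fragment. Recovery, the best enzyme type and quality relative to dissection are not established.
2. **Fix each group separately.** Put anesthetized larvae in 2% TCA in PBST, meaning phosphate-buffered saline (PBS) plus 1% Triton X-100, overnight at 4°C. Do not substitute paraformaldehyde, whose cross-links may hinder digestion.
3. **Loosen the tissue.** Wash repeatedly in PBST, then rock in 1 mg/mL collagenase in PBS. When bodies begin to disintegrate, or at 20 minutes, wash several times in PBST.
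4. **Collect the brains.** They separate with gentle swirling in a dish of PBST.
5. **Stain them.** Block for one hour in PBST containing 5% normal goat serum and 2% bovine serum albumin, without methanol or proteinase K. Incubate with anti-GFP and anti-acetylated tubulin, starting at 1:1,000, then wash and apply secondaries at 1:500. Each incubation runs overnight at 4°C.
6. **Mount in PBS.** Use a well of layered electrical tape, and nudge the coverslip to turn each brain ventral side up.
7. **Check preservation blind.** Require continuous commissures and a complete hypothalamus, since lost tissue could masquerade as reduced innervation. Record losses for each temperature.
8. **Compare the groups.** Divide GFP-positive volume by regional volume, and estimate the temperature difference within each clutch. Three clutches will give limited precision.

Outline regions using tubulin fluorescence, because TCA blurs bright-field anatomy. It also preserves some antigens badly, so validate further markers against paraformaldehyde-fixed samples.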